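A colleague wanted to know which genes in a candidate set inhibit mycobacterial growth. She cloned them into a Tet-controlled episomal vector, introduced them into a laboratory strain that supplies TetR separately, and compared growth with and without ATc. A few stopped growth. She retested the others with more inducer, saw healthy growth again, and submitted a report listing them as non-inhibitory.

Her positives stand, but the negatives are premature. Even abundant ATc can leave TetR holding expression below the inhibitory threshold. She should transform every construct into cells lacking TetR and divide its colonies per microgram by those of empty vector. Inhibitors typically fall about a thousandfold, while a tenfold dip is unconvincing, so 0.01 is a starting cutoff to check against replicates. The same DNA must transform uninduced TetR cells normally. Any gene that reproducibly fails only in the repressor-free host belongs among her inhibitors, however healthy it looked on ATc.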